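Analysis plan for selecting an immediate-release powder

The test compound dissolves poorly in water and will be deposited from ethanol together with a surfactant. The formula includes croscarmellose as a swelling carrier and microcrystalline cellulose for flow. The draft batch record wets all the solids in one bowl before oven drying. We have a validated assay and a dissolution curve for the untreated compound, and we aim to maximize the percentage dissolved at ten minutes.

Three arms will be compared, with matched granule sizes. The lead arm will have drug loaded onto croscarmellose only, with cellulose mixed in after drying. The controls will be that same composition dried together, and a dry blend.

The one-bowl route alone is insufficient because it may beat or trail dry blending. When it trails, it can forfeit about half the lead arm's early release, and additional surfactant may not compensate. Since published experience is inconsistent, we will rank arms by measured ten-minute dissolution. Favorable solubility or crystallinity will not override that ranking.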